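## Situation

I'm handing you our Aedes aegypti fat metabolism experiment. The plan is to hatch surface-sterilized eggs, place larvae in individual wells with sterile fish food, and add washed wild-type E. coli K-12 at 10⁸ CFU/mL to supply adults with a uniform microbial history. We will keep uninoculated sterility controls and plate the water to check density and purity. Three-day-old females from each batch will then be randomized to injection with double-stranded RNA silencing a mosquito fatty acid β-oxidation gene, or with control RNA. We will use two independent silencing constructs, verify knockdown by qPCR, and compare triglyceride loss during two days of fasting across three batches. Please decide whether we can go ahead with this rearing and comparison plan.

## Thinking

Surface sterilization removes the eggs' resident microbes, so my first question is whether the larvae will develop. Germ-free Aedes larvae generally stall on sterile fish food under ordinary rearing, but I know that live E. coli K-12 supports development to adulthood, partly by supplying vitamins such as riboflavin. This is a wild-type strain at a reasonable inoculum, and washing removes spent broth without removing that ability. Individual wells prevent competition, while the uninoculated controls and plating cover contamination and density.

The larvae then eat both food and bacteria and lay down fat. Their reserves may differ from those of conventionally reared mosquitoes, but every comparison here is between females with the same rearing. Could bacterial fatty acid metabolism confuse things? It might influence larval nutrition, yet that happens before treatment is assigned, and the later RNA injection acts through mosquito silencing machinery that E. coli lacks.

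At metamorphosis most gut bacteria are lost, so adults may carry different remnants or pick up newcomers. That would matter for a claim about identical adult microbiomes. The aim is only a uniform history, however, and randomizing within each batch spreads this variation, along with body size and starting fat, across the groups.

At three days old, the females are wounded and receive double-stranded RNA. Control injections share both stresses, two independent constructs make an off-target explanation unlikely, and qPCR checks that silencing occurred. Lingering enzyme could weaken the effect, which would limit a negative result but wouldn't create a false positive.

During fasting, triglyceride is broken down and its fatty acids are oxidized. Blocking oxidation needn't stop lipolysis, but unburned fatty acids can be re-esterified, so reduced triglyceride loss is a sensible expectation. Since the stated outcome is loss across the fast, starting stores are already part of the comparison, and three batches will show whether the effect repeats.

I'm quite confident that nothing in this rearing scheme biases the knockdown comparison. We can go ahead as planned.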